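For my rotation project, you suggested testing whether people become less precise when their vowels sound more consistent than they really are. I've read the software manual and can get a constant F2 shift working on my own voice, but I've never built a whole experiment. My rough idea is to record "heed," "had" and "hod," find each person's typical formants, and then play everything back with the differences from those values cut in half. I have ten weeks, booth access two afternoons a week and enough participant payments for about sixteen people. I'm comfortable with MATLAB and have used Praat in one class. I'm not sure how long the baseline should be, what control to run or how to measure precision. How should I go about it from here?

Your plan is workable, but setting the gain to 0.5 probably won't halve what people hear. Natural deviations are small, so tracking and filtering errors can leave much of the spread even at gain 0. I'd run everyone in two counterbalanced sessions a week apart, one with deviations reduced and one with unaltered feedback through the same system, since variability drifts with fatigue.

1. In weeks 1 to 3, build it and pilot on labmates, confirming ethics coverage first. For each word's F1 and F2, use heard = median + gain × (produced − median). Measure microphone and headphone recordings in Praat over matching windows, and divide mean heard distance from the baseline median by mean produced distance. Gain 1 should give about 1. Systems differ, so pilot gain 0 and raise it only if the ratio falls clearly below 0.5.

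2. Use about 30 practice trials to tune tracking, then 120 baseline, 240 exposure and 60 washout trials, with words randomized. Compute medians from that day's baseline, and play soft masking noise throughout.

3. In weeks 4 to 8, run the 32 hour-long sessions, three or four per afternoon. If payments cover only sixteen sessions, test eight people twice and call it a pilot.

4. Measure precision as mean F1/F2 distance in mels from each word's median, recomputed within each phase so drift doesn't count as variability. Use the first 50 ms of the vowel, before feedback corrections begin, with mid-vowel as a secondary measure. Check outliers blind to condition.

5. Compare the change from baseline to the last 120 exposure trials between sessions with a paired t test, leaving two weeks for analysis and writing. Plot 15-trial stages too, since averages can hide early changes. Report everyone's ratio, and decide beforehand to exclude anyone at 1 or above under reduction.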